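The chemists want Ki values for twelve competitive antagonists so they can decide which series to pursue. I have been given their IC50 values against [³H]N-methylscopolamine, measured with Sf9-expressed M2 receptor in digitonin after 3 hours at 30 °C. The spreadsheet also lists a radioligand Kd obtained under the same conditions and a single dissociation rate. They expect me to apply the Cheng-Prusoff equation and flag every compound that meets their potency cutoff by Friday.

Normally I would accept five dissociation half-lives as equilibrium, but that rule misses an apparent slow shift to lower affinity here. Radioligand binding overshoots near 20 minutes and holds steady only later, from 9 to 21 hours. Both measured inputs to Ki = IC50/(1 + [L]/Kd) are therefore suspect, and compounds could land on the wrong side of the cutoff.

I will confirm a nonzero plateau below, near, and above Kd, then repeat saturation and competition at about 15 hours, expecting a Kd around 10 nM. I will convert the IC50 values once they also hold at 21 hours.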